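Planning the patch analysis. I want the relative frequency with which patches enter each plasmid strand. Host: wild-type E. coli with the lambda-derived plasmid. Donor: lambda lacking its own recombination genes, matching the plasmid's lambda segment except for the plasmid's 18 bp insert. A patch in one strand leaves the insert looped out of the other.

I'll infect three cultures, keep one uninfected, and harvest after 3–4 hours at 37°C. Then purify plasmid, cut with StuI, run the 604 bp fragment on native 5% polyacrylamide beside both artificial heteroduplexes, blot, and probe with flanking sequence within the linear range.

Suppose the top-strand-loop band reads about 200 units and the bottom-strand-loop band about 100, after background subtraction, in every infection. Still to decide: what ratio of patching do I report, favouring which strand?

The marker forms an 18-nucleotide loop, and its size matters because this host has working mismatch repair. The bands count heteroduplexes that survive until harvest, and the two loops have complementary sequences. If cells removed one more readily, equal patching could look unequal. To create a twofold difference, repair would have to remove at least half of one form while relatively sparing the other.

That is unlikely here. E. coli MutS acts on mispaired bases and loops of up to about four nucleotides, so an 18-nucleotide loop is a very poor substrate on either strand. A large loop can be removed when a nearby mismatch triggers excision, but donor and plasmid otherwise match, leaving no such trigger. I have no reason to correct the ratio for repair.

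The two species have the same length and share the flanking sequence that the probe detects. Within the linear range, 200 and 100 units therefore represent a molecular ratio of about 2:1.

For the strand assignment, the donor lacks the insert, so the looped strand is the original plasmid strand and the patch lies opposite it. The top-strand-loop band, at 200 units, represents bottom-strand patches. The bottom-strand-loop band, at 100 units, represents top-strand patches.

I'll report about 2:1 in favour of the bottom strand, or roughly two-thirds of the patches detected at this marker, together with the spread across the three infections.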